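# BAPTA-AM abolishes galectin-8 recruitment to damaged phagosomes, while galectin-3 still marks them

When testing how Ca²⁺ affects phagosome damage, it is natural to count galectin-8-positive compartments and read a drop as protection. But in human THP-1 and iPSC-derived macrophages infected with *Mycobacterium tuberculosis* (Mtb), 50 μM BAPTA-AM abolishes galectin-8 recruitment while damage persists. Galectin-3 still labels the phagosomes, and in THP-1 cells its labelling increases.

Galectin-8 binds glycans without Ca²⁺, but its recruitment needs the fast, local Ca²⁺ signal at the damaged phagosome, which BAPTA-AM suppresses. The slower chelator EGTA-AM abolishes neither that signal nor galectin-8 recruitment at the same dose.

BAPTA-AM also markedly reduces LC3-positive structures and partly reduces ALG-2 recruitment. CHMP4B largely persists, but ordinarily marks only about a tenth of galectin-8-positive compartments.

**What to do**

1. Include chelator and damage controls. One design that works is to infect at MOI 2, allow 2 hours of uptake, add 50 μM BAPTA-AM, 50 μM EGTA-AM or no chelator, and fix at 2.5 hours post-infection. Mtb ΔRD1 serves as a damage-deficient control.
2. Immunostain galectin-3 and galectin-8 in the same cells.
3. Use galectin-3 as the damage marker in every arm, counting positive compartments whether or not they carry galectin-8.
4. Report galectin-8 separately as a Ca²⁺-dependent response. A pooled score inherits its bias.

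**Limits**

Galectin-3 is not a full substitute. Without chelator, it labels fewer phagosomes than galectin-8, tends to appear later and misses some LC3-positive ones. It may need more extensive damage, but that explanation isn't proven. How accurately it measures the amount of damage isn't established, so don't equate more labelling with more leakage.

Galectin-8 remains the more sensitive marker without chelator, and is still appropriate with treatments that spare its recruitment, such as 50 μM EGTA-AM. Its loss under BAPTA-AM isn't established for sterile damage such as LLOMe, other pathogens or cell types, tagged reporters or other doses. When using BAPTA-AM in those settings, or an untested Ca²⁺ perturbation, don't assume galectin-8 is reliable, and start with the same co-stain, reading damage from galectin-3.

**Check your system**

Score the fraction of galectin-3-positive compartments that carry galectin-8, with and without your Ca²⁺ treatment; a collapse means galectin-8 is under-reporting. If both markers fall or galectin-3 is too sparse to score, measure leakage directly before claiming protection, trying release of preloaded dextran first.

Under BAPTA-AM, read damage from galectin-3, and never take the loss of galectin-8 alone as evidence that the membrane is intact.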